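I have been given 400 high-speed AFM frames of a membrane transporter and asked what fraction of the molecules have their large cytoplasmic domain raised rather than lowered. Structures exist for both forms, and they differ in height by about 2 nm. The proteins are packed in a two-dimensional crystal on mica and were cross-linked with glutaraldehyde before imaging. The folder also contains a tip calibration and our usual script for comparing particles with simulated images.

Is a static template a fair description of these particles? It stops being one when a molecule slides or rocks between scan lines. Each line then records a different pose, and a whole-image score can favor whichever conformation best fits the torn outline. That would call for a classifier and denoiser trained on images simulated with line-by-line jitter.

These transporters, however, are cross-linked in a crystal resting on mica. Each holds the same pose from its first line to its last, and the distinction I need is coarse. Ordinary template matching is appropriate, and GPU-days spent learning motion would add little.

I will render both structures with the calibrated tip at our pixel size, using the orientations the lattice allows. Then I will crop each particle, optimize its alignment with each template, and take the form with the higher correlation. As a routine check, I will confirm that the script separates noisy simulations of the two forms. I will count each molecule once and report the raised fraction with its uncertainty.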